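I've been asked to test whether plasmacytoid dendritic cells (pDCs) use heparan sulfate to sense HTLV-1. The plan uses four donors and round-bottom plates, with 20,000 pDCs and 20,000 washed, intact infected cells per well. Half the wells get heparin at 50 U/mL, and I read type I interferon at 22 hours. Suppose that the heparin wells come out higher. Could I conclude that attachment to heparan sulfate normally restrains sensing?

That reading assumes that a decoy for free particles also works on particles packed into a cell's coat. But a coat can keep a competitor from its target, and a long molecule with many binding sites can fasten two surfaces together.

My infected cells carry their virus in a surface matrix, the viral biofilm. The virions are probably sheltered there, while heparin's charged chains probably link the matrix to the pDC. I could end up reporting a natural brake on sensing when I had only made the cells stickier.

So no, I couldn't. With intact HTLV-1-infected cells, heparin at this dose raises pDC contacts and interferon without detectably changing transmission, though the evidence is too thin to say by how much. I'll set up parallel low-adherence wells with fluorescent infected cells, harvest gently at 4–5 hours, fix, stain for CD123 and count conjugates by imaging flow cytometry. I'll also give each donor's pDCs a soluble TLR7 agonist, with and without heparin, and measure transmission separately on reporter T cells. If conjugates and interferon rise while the agonist response holds steady, I'll report support for an adhesion effect.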